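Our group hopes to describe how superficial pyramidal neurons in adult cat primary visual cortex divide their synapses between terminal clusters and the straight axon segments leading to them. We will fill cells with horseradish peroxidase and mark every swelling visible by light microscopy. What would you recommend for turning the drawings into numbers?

Count the two compartments separately at 100×, tiny swellings included. Nearly every cluster bouton makes a synapse, whereas about half the linking swellings are just mitochondrial bulges lacking vesicles, so equal weighting exaggerates output between clusters. Assign cluster boutons one synapse apiece, and repeat your analysis with linking weights from 0.4 to 1. Reserve serial electron microscopy of both compartments for any conclusion that changes across those weights. For your description, publish the cluster count alongside the range for linking synapses.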